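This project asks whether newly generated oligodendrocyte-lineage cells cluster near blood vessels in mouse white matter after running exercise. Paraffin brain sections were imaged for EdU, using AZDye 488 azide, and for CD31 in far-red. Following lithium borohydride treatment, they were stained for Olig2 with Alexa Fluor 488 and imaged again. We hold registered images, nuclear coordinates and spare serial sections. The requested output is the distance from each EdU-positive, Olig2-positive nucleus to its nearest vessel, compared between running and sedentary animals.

Cell identity must be established again before distances are measured. Borohydride clears antibody-bound Alexa Fluor 488 but leaves the EdU click signal strong, however similar the dyes seem. Any labeled nucleus may thus appear to express Olig2. Dividing endothelial cells and pericytes would enter the dataset at almost zero distance, creating the very clustering we are looking for.

1. We will set aside the current Olig2 calls in EdU-positive nuclei. A second bleach would not rescue them.
2. Spare sections will receive Olig2 in red, CD31 in far-red and EdU in green. After the click, green will carry no other stain.
3. A serial section lacking Olig2 antibody will give the false-positive rate, defined as EdU nuclei above the Olig2 cutoff divided by all EdU nuclei.
4. Using the new calls, we will compute nearest-vessel distances, reference them to all Olig2-positive nuclei, and compare per-animal summaries between groups.

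We will not subtract an assumed carryover, since the evidence for persistence is qualitative and supplies no correction factor.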